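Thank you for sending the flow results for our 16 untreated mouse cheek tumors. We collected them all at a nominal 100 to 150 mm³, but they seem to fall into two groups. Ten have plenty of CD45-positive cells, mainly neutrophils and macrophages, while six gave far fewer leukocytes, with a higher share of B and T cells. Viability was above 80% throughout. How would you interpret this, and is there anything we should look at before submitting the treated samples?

I'd first suspect that the six contained little tumor. Calipers on the cheek include skin, muscle and any residual matrix, so a reading of 100 to 150 mm³ can come from almost entirely normal tissue. With few tumor-associated myeloid cells, lymphocytes from blood or adjacent tissue make up a larger share. Good viability doesn't exclude this.

I'd check these in order:

1. Compare excised weights and absolute counts per milligram, since caliper curves say little at this size. Light samples suggest small tumors, poor take or regression, though attached muscle can hide this. Similar lymphocyte counts with fewer myeloid cells would mean the enrichment is only proportional.
2. Look at H&E sections from any retained tissue for tumor content, salivary gland and lymph node. Mostly naive, CD62L-high, CD44-low T cells with many B cells suggest blood or node, although a whole node should raise the leukocyte yield.
3. Sort the samples by harvest day, dissector and digestion batch, since incomplete digestion underrecovers macrophages.
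4. Check the ten for ulceration or necrosis, which recruits neutrophils.

If all 16 prove to be comparable tumors, the split may be biological, and you'll need larger groups.

I'd hold the treated samples until you've checked, if their timing allows, because a shrinking or barely established tumor could mimic treatment-induced T cell infiltration. For those, trim and weigh each tumor, keep a slice for histology, add counting beads, and mix the groups within each batch. In future, match sizes by imaging, such as CT comparing the two cheeks, or collect on a fixed day once tumors are well established.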